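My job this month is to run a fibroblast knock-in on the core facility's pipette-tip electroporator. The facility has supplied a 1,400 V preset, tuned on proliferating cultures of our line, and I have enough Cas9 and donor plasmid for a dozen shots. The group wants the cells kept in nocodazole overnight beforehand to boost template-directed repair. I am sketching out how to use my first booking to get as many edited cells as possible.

Arrested fibroblasts are more fragile under a pulse, so that preset might destroy most of them. Cuvette voltages will not transfer to tips, but I can scale down proportionally. Following a 15-hour arrest, I will fire 1,050, 1,200 and 1,400 V, compare tomorrow's live counts with equally plated, drug-treated, unpulsed cells, and favor the greatest yield of live transfectants.

Preincubation contributes little editing, whereas 70 µg/ml nocodazole in the pulse mixture of unsynchronized cells might contribute much more. Evidence across labs is uneven, so I will test that at the preset beside matched DMSO.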